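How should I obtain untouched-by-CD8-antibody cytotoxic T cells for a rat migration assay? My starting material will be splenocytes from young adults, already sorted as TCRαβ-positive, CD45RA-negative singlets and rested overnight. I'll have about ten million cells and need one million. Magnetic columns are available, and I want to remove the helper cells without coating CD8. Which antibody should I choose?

Best answer: Column losses are the common worry, but roughly a third of your ten million T cells should be CD8-positive, which leaves room for them.

Removing cells by one marker does raise the question of what else carries it. In rat spleen, unlike mouse spleen, most marginal zone B cells bear CD4, nearly half at T-cell levels. Anti-CD4 would be expected to take many of them along with the helpers, leaving follicular B cells behind.

For that to matter, B cells must enter the column. Yours will already have been excluded, since the input is selected for the T-cell receptor and against CD45RA. Use ordinary anti-CD4 depletion at the supplier's recommended dose, and collect the flow-through for your assay.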